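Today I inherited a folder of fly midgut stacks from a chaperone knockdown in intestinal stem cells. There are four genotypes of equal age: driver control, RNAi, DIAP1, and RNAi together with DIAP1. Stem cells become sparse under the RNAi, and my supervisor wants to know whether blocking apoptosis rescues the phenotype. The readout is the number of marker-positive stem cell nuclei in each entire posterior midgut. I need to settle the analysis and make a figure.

Does anything about DIAP1 complicate this? It can enlarge stem cells, and larger cells tend to be more convoluted, which matters when someone claims that a size or shape defect survives the block on apoptosis. My endpoint, though, is a count of nuclei over a whole region. An enlarged cell still counts once, whatever its outline. The ordinary rescue analysis will do, and I have no reason to sort cells by area.

I will hide the genotype labels, apply one marker threshold throughout, and record a single total for each gut. The figure will show those totals as dots, with a median for each genotype.

Using Mann–Whitney tests, I will confirm the loss by setting RNAi against the driver control, then ask whether adding DIAP1 raises the RNAi counts. The DIAP1 group will tell me whether the transgene raises numbers anyway and how complete any recovery is.

Recovery specific to the knockdown would support loss through apoptosis. Without recovery, I would verify that DIAP1 is active before considering differentiation or another death pathway.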